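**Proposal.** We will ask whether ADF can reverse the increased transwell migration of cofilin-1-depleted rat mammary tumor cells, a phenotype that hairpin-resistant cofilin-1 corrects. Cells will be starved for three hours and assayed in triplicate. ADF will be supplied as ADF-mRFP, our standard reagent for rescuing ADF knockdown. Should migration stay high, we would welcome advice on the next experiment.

**Review.** The usual objection is an off-target hairpin, but rescue by resistant cofilin-1 answers that. My concern is that one tagged derivative carries the whole argument. A partly hampered protein can manage routine duties and fall short elsewhere. Tagged spindle motors in fission yeast, for instance, support normal growth and spore counts while disturbing the first meiotic division.

Your standard rescue may be as forgiving as those spore counts, leaving you to pursue a cofilin-specific mechanism that isn't needed.

Although the reason is unsettled, ADF-mRFP can rescue its own knockdown in this assay and miss a substitution that untagged ADF performs. Before claiming non-redundancy, repeat both knockdowns with resistant, untagged ADF and a separately expressed fluorescent marker. Run the fusion and untagged cofilin-1 alongside, with unrescued and control cells, and immunoblot for dose. If untagged ADF rescues, report that it substitutes at that expression level.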